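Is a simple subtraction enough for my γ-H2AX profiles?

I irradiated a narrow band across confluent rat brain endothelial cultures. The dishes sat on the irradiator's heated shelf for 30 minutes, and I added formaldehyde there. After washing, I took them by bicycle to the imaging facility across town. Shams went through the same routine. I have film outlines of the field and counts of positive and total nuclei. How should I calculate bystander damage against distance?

Most people would start by subtracting the shams, and that is right here. Transport is a concern when living cultures move between irradiation and fixation. Mixing then probably dilutes the messengers that cells use to relay the signal, which can reduce distant damage. Your cells were fixed where they were exposed, so signalling had ended before the bicycle ride.

Bin the nuclei by distance from the film border, calculate 100 × positive nuclei / total nuclei, and subtract the corresponding sham percentage. Report the profile with its variation between dishes. It needs no transport adjustment or caveat.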